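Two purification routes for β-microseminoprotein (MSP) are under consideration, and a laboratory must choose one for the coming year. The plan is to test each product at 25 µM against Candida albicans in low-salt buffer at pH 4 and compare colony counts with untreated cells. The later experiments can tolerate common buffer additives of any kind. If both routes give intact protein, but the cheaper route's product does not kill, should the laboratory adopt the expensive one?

The choice rests on what a colony count measures. With B colonies from buffer and M from protein, M/B is survival under those particular conditions. Ruined protein gives a ratio near one. Usable MSP can too, because it can look inactive without added calcium and still kill once EDTA is added, as is known for one C. albicans strain in low-salt buffer. Omitting calcium does not make either product metal-free.

Separating those cases therefore requires a count, C, from 25 µM MSP plus 25 µM EDTA. Since EDTA might itself kill, it also requires a count, E, from 25 µM EDTA alone. Killing beyond that of EDTA is then 1 − C/E.

Run all four conditions for each product, incubating 4,000–10,000 cells for 4 hours at 37°C before plating. If E falls well below B, lower the EDTA and repeat. If the cheaper product still fails while the other kills, choose the expensive route. If both kill comparably with EDTA, choose the cheaper route and document its EDTA requirement.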